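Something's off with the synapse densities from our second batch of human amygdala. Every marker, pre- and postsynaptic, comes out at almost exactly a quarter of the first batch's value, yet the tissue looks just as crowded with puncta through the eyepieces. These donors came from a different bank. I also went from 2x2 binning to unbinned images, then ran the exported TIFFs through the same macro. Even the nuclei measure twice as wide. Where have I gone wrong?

Your macro is almost certainly still using the binned pixel size. Unbinned pixels are half as wide, so the old calibration doubles every length and quadruples every area. That gives you nuclei twice as wide and a quarter of the density, which a different brain bank wouldn't do so neatly.

Set the pixel width and height to half the old value, leaving section thickness unchanged. Look for a hard-coded scale in the macro or, in Fiji, a global calibration, and check the TIFFs under Image Properties, since exporting can drop the scale. A stage micrometer image will confirm the value.

Then rerun the analysis rather than just multiplying by four, because detection settings are affected too. Double any distances specified in pixels, such as blur radii and colocalization distances, and quadruple pixel area limits. Recheck intensity thresholds, as unbinned pixels each collect less light.

For the fairest comparison, I'd bin copies of the new images 2x2 in software and run them through the original macro with the original calibration, again checking thresholds. Try one stack first. The nuclei should return to their usual width and the densities to about the first batch's range. Only then is any remaining difference between the banks worth examining.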